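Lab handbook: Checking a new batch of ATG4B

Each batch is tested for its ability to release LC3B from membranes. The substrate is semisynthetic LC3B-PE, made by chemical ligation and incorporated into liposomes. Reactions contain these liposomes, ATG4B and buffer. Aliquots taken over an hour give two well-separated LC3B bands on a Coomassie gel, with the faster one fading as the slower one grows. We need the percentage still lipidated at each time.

The usual readout is the fast band's share of LC3B in the whole reaction, which can overstate lipidation when ATG7 and ATP are present. Together they make soluble AMPylated LC3B, which can run with LC3B-II. Such reactions call for pelleting the liposomes and including a no-ATG3 control.

Here the substrate was made chemically, and the mixture contains neither ATG7 nor ATP. The intermediate cannot form, so use the ordinary readout.

1. Mix the reaction before sampling, so that each aliquot is representative.
2. Stop each whole aliquot in SDS sample buffer and heat it promptly, so that cleavage ends at the recorded time.
3. Run equal volumes alongside untreated substrate and unmodified LC3B, which mark the two positions. Include substrate incubated without ATG4B to check its stability.
4. Measure background-subtracted bands within the linear range, because saturation distorts their ratio.
5. Calculate **% still lipidated = 100 × fast band / (fast band + slow band)**. This ratio corrects for small loading differences.
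6. Compare with the previous batch at the same enzyme concentration, so that differences reflect activity.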